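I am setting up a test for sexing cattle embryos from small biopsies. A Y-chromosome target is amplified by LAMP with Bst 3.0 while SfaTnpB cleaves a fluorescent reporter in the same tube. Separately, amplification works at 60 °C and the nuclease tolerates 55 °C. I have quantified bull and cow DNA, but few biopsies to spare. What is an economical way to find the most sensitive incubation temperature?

Scan downward from the nuclease's limit, running complete reactions every 2 °C from 54 to 42 °C with about 1,000 target copies and paired template-free tubes. Judge only by reporter signal above those controls. A conventional 50–65 °C gradient would miss the likely optimum of 46–48 °C. Repeated reporter cleavage makes scant amplicon detectable, so a healthy nuclease is worth more than a visible ladder.

Primers and polymerase can also hinder cleavage. Add them singly and together to nuclease with a fixed quantity of heat-inactivated amplicon, and compare with no addition. If they inhibit, try a third of the primers and 70% of the other LAMP components, leaving nuclease and reporter at 250 nM and guide at 750 nM.

Now repeat the cooler temperatures on bull DNA diluted to a few copies per microlitre. Choose the most consistently sensitive at 40 minutes with negative controls, extending the range if an edge wins. Support for these numbers is narrow, and below 46 °C is untested. Finally, check cow DNA and biopsies against qPCR for false calls.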